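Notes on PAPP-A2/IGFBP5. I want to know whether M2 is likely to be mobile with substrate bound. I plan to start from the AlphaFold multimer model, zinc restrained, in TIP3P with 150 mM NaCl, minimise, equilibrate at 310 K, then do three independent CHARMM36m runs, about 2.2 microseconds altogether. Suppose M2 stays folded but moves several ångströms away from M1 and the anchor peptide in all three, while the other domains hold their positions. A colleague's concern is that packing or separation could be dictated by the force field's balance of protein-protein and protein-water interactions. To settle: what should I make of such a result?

The displacement you would report begins with M2's position in the AlphaFold model. If that placement is uncertain, some movement could be relaxation from a poor starting pose, and all three runs would inherit it. Minimisation and equilibration remove clashes but need not finish that relaxation. Check the interdomain predicted aligned error, and whether M2 keeps exploring positions or shifts once and settles. The zinc restraints act locally and should not push M2 away.

During production, M2's contacts can persist, swap partners or be replaced by water, which is where your colleague's concern enters. To create the separation, the force field would have to favour hydration enough to open an interface that is really stable. CHARMM36m with its usual TIP3P water generally maintains well-packed interfaces and, if anything, tends to make flexible proteins too compact. Your other domains also stay put in the same solvent, which argues against general loosening. An error at this particular interface remains possible, but it would most easily tip contacts that were already marginal. It is likelier to alter the distance and time spent apart than to invent mobility.

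At the analysis step, apparent movement could come from unfolding, overall tumbling or periodic wrapping. M2 stays folded, and making the complex whole and aligning on M1 deals with the others. What gets left behind is slow behaviour, since roughly 0.7 microseconds per run can miss repacking or larger excursions.

I would take the result as reasonable computational evidence that M2 is loosely coupled to M1 and the anchor peptide, and is likely mobile with substrate bound. Continued fluctuation would strengthen that reading, whereas settling into one common pose would point more towards repositioning. A second force field is optional for this qualitative claim. I would not infer equilibrium populations, rates or a catalytic role from these runs.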